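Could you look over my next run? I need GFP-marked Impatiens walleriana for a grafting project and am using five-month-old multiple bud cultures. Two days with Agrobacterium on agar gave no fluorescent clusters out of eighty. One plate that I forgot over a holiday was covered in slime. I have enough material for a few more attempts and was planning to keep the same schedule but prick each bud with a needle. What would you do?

Put the needle aside and plan a longer, much drier co-culture. This tissue needs six or seven days with the bacteria, and two usually yields nothing. Moist agar encourages the slime, whereas barely damp paper can suppress it for up to ten days.

Drain the inoculated clusters and place ten in each agar-free 100 mm dish, on filter paper with about 40 µL of inoculation medium. Allow six dark days at 24°C before selection, watching for drying or overgrowth. This timing is not widely verified, so include five- and seven-day plates.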